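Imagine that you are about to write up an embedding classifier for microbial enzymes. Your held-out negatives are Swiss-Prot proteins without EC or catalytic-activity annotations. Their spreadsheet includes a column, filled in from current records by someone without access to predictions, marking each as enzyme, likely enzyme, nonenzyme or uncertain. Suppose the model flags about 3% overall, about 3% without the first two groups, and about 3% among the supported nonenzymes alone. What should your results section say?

Report the 3% and let it stand. Say that it is the fraction called positive among proteins lacking enzyme annotation, and give the other two figures alongside it.

When would I stop you? I would object if you had only the overall number and wanted to call it error on true nonenzymes. Even in well-annotated microbial Swiss-Prot, just three fifths or so of such negatives have support for a noncatalytic role, and a minority have annotations indicating catalysis. You would need to grade them without seeing the predictions and find out whether the rate relied on the questionable ones. A material fall after removing the two enzyme grades would tell you that it did.

Now look at your spreadsheet. That extra column is the grading, and it was done blind. Take away the enzyme grades and the rate stays put. Take away the uncertain proteins too, and it still stays put. Your figure does not depend on the doubtful labels that were identified. So keep the test set as it is, make no adjustment, and write the paragraph.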